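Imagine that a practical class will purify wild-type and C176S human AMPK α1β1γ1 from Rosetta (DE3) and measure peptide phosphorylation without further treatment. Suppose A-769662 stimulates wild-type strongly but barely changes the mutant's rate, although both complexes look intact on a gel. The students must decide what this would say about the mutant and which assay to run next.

**Would this show that C176S is misfolded?**

No. The mutant emerges without detectable phosphate on β1-Ser108, so its drug pocket lacks that stabilisation and a poor response is expected. Wild-type emerges roughly 60% phosphorylated there. These levels come from separate preparations and measurements, and the reason for the difference is unsettled, but the next steps do not depend on it.

**Which assay would show that the mutant works?**

The students should add A-769662 and AMP together, with vehicle and each activator alone as controls. The combination activates untreated C176S synergistically. Simply repeating the original assay would repeat the misleading result.

**How should they compare drug responses fairly?**

They should first try incubating both proteins with CaMKK2 and MgATP until pThr172 and pSer108 level off on blots normalised to total β. Mass spectrometry is the preferred confirmation, since the substitution could change antibody binding. They should keep the mutant and base their conclusion on A-769662 assays of the matched pair.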